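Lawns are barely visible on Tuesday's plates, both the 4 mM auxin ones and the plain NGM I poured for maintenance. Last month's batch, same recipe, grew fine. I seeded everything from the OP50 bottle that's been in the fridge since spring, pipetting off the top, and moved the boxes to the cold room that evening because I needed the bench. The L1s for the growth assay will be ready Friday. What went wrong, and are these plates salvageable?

Most likely the lawns never got to grow. The top of an old, settled culture holds few live cells, and the cold room stopped those within hours. Auxin can slow OP50, but it wouldn't explain the plain plates.

They should be fine to use. Bring them to room temperature, keeping the auxin plates dark, and start an overnight in LB at 37°C from a single OP50 colony. If the lawns haven't thickened by tomorrow, reseed all the assay plates and give them one to two days on the bench.

If Friday is too close, pellet the fresh culture, resuspend it in a tenth of the volume, and dry 100 µl onto each 6 cm plate, controls included. That gives you usable lawns the same day.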